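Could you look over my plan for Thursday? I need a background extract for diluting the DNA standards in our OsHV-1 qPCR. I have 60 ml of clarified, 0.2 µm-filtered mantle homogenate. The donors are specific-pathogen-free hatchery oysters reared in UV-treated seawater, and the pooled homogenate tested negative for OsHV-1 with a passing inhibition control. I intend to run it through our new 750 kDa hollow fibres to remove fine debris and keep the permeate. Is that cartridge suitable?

The usual approach is to choose pores smaller than whatever you want removed, and its weakness is that nominal cutoffs allow some passage. That matters when the feed is rich in OsHV-1. Roughly one genome in twenty can get through 750 kDa, some inside infectious particles, leaving a permeate that may kill injected oysters as readily as the feed. In that case you would begin at 500 kDa and check survival.

Your donors are pathogen-free, the homogenate tests negative and the cartridge is new, so there is no viral load to carry through. Go ahead with 750 kDa.

1. Flush the cartridge according to the manufacturer's instructions, and connect clean tubing.
2. Equilibrate it with the virus-free liquid you used for homogenising.
3. Keep the sample cold and run it within the recommended pressure range, collecting the permeate.
4. Freeze aliquots away from positive samples and standards.
5. Include an extract-only blank on the plate, and check the efficiency of your standard curve as you normally would.

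You have no need for a tighter membrane or an animal assay.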